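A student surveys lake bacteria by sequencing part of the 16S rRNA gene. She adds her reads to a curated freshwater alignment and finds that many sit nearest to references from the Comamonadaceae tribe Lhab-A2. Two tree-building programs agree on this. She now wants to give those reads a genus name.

**1. Why does agreement between the programs leave the genus unsettled?**

Both programs read the same alignment. So few bases separate these genera that minor alignment errors can mislead both alike. The label is also ambiguous, since Lhab-A2 seems to cover a *Limnohabitans* lineage, LimD, and a lineage related to *Polaromonas*.

**2. How should she rebuild the analysis?**

She should gather references spanning the tribe, plus nearly complete sequences from cultured members of all neighbouring genera, because a missing genus cannot reveal misplaced references. Most importantly, she should delete the gaps and realign references and reads together, for example in MAFFT. She should then infer maximum likelihood and Bayesian trees from the old and new alignments, both before and after trimming everything to her region.

**3. What would justify the name *Limnohabitans*?**

Her realigned reads must join that genus with support at both lengths. Any covered probe sites must also agree: LimD carries the R-BT065 and Rho-BAL47 targets, while the *Polaromonas* relatives have neither. Failing that, she should report only the family and tribe label.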